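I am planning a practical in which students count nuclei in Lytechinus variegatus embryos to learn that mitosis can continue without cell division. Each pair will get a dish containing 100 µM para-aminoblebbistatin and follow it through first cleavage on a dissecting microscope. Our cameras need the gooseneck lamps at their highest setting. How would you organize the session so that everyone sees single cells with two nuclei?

Keep the treated culture under foil and hand out a fresh, disposable sample for each observation. Continuous viewing could give your class two-celled embryos, because 5–7 minutes of strong fiber-optic light can restart cleavage in this inhibitor, even though it is described as photostable.

Have students follow solvent controls on their cameras to track development. For each treated time point, withdraw 200–300 µL, view it briefly with dim transmitted light, and discard it. Nuclear cycles run late under the drug, so allow extra time for two nuclei to appear. For photographs, fix some of the covered culture in dim light before bringing it to the lamps.

Rehearse beforehand, since release is known only from purple urchins and the amount of light needed is uncertain. Your species develops faster, so shorten the hour of pretreatment used for those. Expose samples to a classroom lamp for several different times, watching for warming, and compare them with covered siblings at the same temperature. Set the viewing limit well below the shortest exposure that produces furrows.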